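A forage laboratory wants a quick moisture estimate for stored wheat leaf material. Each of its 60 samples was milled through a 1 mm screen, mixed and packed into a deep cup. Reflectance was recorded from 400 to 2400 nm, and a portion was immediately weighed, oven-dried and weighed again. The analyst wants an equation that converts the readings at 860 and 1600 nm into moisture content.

The standard approach calibrates a normalized band contrast against oven moisture, and its weakness is that structure also moves the bands. On intact wheat flag leaves, turning the underside to the sensor tends to raise 860 nm reflectance and depress 1600 nm reflectance, imitating extra water. These samples, however, are milled and mixed. Every cup presents randomly oriented fragments, so there is no face to choose and the standard derivation applies.

Water barely absorbs at 860 nm, so write R860 ≈ S, where S represents scattering. At 1600 nm it absorbs moderately, giving R1600 ≈ S × exp(−kw − c), where w is moisture, k combines absorption and path length, and c represents dry matter.

Forming I = (R860 − R1600)/(R860 + R1600) cancels S and leaves I ≈ tanh[(kw + c)/2]. Over a modest range this is nearly straight, so w ≈ a + bI.

Calculate w as (initial mass − dry mass)/initial mass, and fit a and b by least squares. Inspect the residuals, report cross-validated error, and use the equation on similarly milled material within the calibrated range.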